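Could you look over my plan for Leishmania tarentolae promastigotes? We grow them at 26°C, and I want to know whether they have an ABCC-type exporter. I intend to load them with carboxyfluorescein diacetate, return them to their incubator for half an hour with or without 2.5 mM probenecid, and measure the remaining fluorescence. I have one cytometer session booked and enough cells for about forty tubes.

Spend half of those tubes at 37°C. In Trypanosoma cruzi epimastigotes, inhibition that is barely visible at growth temperature can shift several times as many cells at 37°C, probably because warm controls clear dye faster. Your species may differ or tolerate heat poorly, so treat this as a pilot and keep the 26°C arm.

Your probenecid dose could also hide an effect. Titrate around 7.5 mM, and include 600 µM indomethacin and the more ABCC-selective MK-571 at 200 µM.

At each temperature, load a million cells in RPMI with 5 µM dye plus inhibitor or vehicle for 30 minutes. Chill an aliquot to check loading. Spin the rest at 1,000 × g for 10 minutes, then allow 30 minutes in prewarmed, dye-free medium with the same inhibitor. Spin again and hold in ice-cold PBS.

Gate at each matched control's 95th percentile and subtract its positive percentage. Check viability for every warmed treatment. Extra retention in healthy, comparably loaded cells supports ABCC-like activity without identifying the protein.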